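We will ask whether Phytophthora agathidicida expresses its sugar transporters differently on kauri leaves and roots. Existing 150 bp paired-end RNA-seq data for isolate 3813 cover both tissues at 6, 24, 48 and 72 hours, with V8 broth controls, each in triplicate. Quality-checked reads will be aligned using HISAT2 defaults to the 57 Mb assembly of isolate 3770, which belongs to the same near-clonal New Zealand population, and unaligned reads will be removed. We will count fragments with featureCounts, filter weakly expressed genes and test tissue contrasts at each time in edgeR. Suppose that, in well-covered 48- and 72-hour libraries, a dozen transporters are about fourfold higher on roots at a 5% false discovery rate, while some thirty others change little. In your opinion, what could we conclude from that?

HISAT2 does not need a perfect match to place a read. Its defaults tolerate roughly five high-quality mismatches in 150 bases, and edgeR then compares each gene with itself across samples. Could using 3770 as the reference lose enough 3813 reads to distort that comparison? That would take divergence of a few percent, whereas near-clonal isolates should differ at no more than an occasional base in a read. Both tissues also carry the same isolate, so any loss at a given gene would be shared and would largely cancel. It is not a credible source of fourfold differences in a dozen genes.

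You could therefore conclude that this isolate regulates its sugar transporters differently on the two tissues. At 48 and 72 hours, about twelve have roughly fourfold higher relative transcript abundance on roots, and the thirty steady ones indicate a selective response within the family. The V8 controls will show whether this reflects induction on roots, repression on leaves or both. Those twelve are good candidates for sugar uptake studies during root infection.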